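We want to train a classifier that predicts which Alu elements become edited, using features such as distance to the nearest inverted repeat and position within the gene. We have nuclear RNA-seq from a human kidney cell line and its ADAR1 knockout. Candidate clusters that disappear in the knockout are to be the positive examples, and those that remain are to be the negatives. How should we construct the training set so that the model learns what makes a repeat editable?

The RNA is nuclear, so it is rich in introns, where ADAR2 also edits repeats. The right labels follow from the sources of the G reads.

For a cluster, define E = G/(A+G) over reference adenosines. Let B be the background from variants, misalignment and sequencing error, R the editing ADAR2 sustains alone, and D the editing that requires ADAR1. Approximately,

E(wild type) = B + R + D,

E(ADAR1 knockout) = B + R.

These two measurements cannot separate B from R, and R can approach half of the real signal. Your negatives would include edited intronic repeats, teaching the model that introns go unedited.

An ADAR1/ADAR2 double knockout supplies the missing equation, E(double) = B. Thus 1 − E(double)/E(wild type) is the enzymatic fraction. Sequence that genotype and label well-covered clusters positive when this fraction reaches 0.85. Label essentially unchanged clusters as false calls, and withhold intermediate ones from training. The single knockout serves only to estimate D.

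Labs disagree on how large R is, so measure E(ADAR1 knockout) − E(double) in your cells.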